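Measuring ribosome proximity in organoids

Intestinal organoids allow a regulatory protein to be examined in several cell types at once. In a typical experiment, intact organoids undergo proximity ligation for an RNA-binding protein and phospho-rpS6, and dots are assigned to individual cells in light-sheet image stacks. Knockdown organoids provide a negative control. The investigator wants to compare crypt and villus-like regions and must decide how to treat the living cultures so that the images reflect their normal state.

Thick specimens invite high doses and long incubations, on the assumption that a more complete elongation block preserves more contacts. Yet a ribosome can remain on mRNA while losing a regulator whose association requires active translation. Both emetine and prolonged, concentrated cycloheximide can weaken the signal. They can also induce phosphorylation of eIF2α, an indicator of arrested initiation. A pretreatment is therefore chosen by its dose, its duration and its effect on eIF2α, and irreversibility is no assurance of preservation.

The procedure is as follows.

1. Expose organoids to 100 µg/ml cycloheximide for 15 minutes at 37 °C and fix without delay. Successful preservation yields about as many dots as no treatment.
2. Fix a vehicle group in the same way to establish what fixation captures unaided.
3. Prepare two disruption groups, one with puromycin and one with 200 µg/ml cycloheximide for one hour. A marked decline in both supports dependence on translation.
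4. Immunoblot companion cultures for the regulator and for the phosphorylated and total forms of eIF2α and rpS6. Dot numbers reflect epitope abundance as well as proximity.
5. For each region, calculate R = (T − B)/(V − B), where T, V and B are dots per cell in treated, vehicle and knockdown organoids at comparable imaging depths.
6. Adopt the pretreatment when R is approximately one and eIF2α phosphorylation is unchanged. If either condition fails, decrease the exposure or concentration, or use no inhibitor.
7. Verify by sucrose gradient sedimentation that the regulator accompanies polysomes after the mild treatment and is displaced by puromycin.

These conditions are starting points drawn from a single protein in HeLa cells, so they require this validation in organoids. The separate contributions of concentration and time are unknown, and eIF2α phosphorylation is a warning sign whose causal role is unproven. A very short emetine pulse might pass the same checks. Core ribosomal proteins, nascent chains and factors that seek out stalled ribosomes need not follow this pattern.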